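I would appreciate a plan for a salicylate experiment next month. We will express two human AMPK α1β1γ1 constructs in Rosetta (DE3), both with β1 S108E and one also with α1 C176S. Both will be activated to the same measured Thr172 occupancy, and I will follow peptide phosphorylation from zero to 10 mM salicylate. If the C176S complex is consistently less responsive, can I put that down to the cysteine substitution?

Phosphate on β1-Ser108 stabilises AMPK's drug-binding pocket, so salicylate responses normally depend on how much of it each preparation carries. That matters when position 108 is serine, because bacterial wild-type comes out phosphorylated there and C176S has none detectable. Such a pair must be matched before a weak response says anything direct about the cysteine.

Your constructs both have glutamate at that position, so they cannot differ in phosphate there. However well or poorly glutamate imitates phosphoserine, it is the same in both proteins. You are also matching Thr172, so your design needs no extra treatment.

Run the two complexes on the same plate with equal enzyme, ATP and peptide, and keep the pH constant across the salicylate series. Measure initial rates, subtract the no-enzyme blanks, and divide each rate by that complex's rate without salicylate. Report the basal rates too, and repeat with independent preparations.

Go ahead as planned, and attribute a consistently smaller response to C176S in the S108E background.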